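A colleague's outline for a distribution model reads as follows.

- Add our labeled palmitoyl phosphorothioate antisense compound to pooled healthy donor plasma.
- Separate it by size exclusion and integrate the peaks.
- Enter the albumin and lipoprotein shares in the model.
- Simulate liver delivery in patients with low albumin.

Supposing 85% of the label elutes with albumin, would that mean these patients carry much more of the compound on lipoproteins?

Entering 85% as albumin-bound would credit one protein with everything in its size range, and the simulation would then predict a lipoprotein shift that may never occur. Such conjugates can remain mainly at 60–80 kDa even in albumin-knockout mouse plasma. Tight, scarcer binders such as histidine-rich glycoprotein (HRG) might explain this, as might weaker, abundant ones such as transferrin. Whether low-albumin patients behave similarly needs its own measurement. I recommend these revisions.

1. Measure Kd for albumin, lipoproteins, HRG and transferrin, with and without palmitate on the compound. Use fluorescence polarization with 2 nM probe in 1× DPBS, after at least 30 minutes at 25°C.
2. Rank the carriers by binding-site concentration divided by Kd. Recalculate without albumin, allowing for changes in the others. This gives a rough shortlist for trace concentrations.
3. Run normal and albumin-free plasma side by side, after verifying complete removal. Include free-probe and unconjugated controls. This comparison matters most. A remaining 60–80 kDa peak, distinct from free probe, shows that other carriers can produce the signal, without excluding albumin in normal plasma.
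4. Add albumin back. If removal sends the label to lipoproteins or free probe and restoration reverses that, albumin is indicated as the main carrier. If the peak never moves, selectively deplete and restore the other candidates.
5. Check the small lipoprotein share. Run the compound with isolated lipoproteins on the same column, with and without the competing proteins. Signal lost in both runs suggests dissociation on the column, while signal lost only with the proteins suggests competition.
6. Measure the distribution in low-albumin patient plasma at the intended therapeutic concentration.

Record the supposed 85% as a "60–80 kDa complex," and base the patient simulation on the measurements from step 6.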